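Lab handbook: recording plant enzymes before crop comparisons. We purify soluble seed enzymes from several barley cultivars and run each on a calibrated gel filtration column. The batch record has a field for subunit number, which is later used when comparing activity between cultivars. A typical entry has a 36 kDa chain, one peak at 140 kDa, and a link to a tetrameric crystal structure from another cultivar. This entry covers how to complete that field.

1. Measure mass independently of shape before entering "tetramer". Elution reports hydrodynamic size, and a compact or dissociating hexamer can elute at the tetramer position. Preferably use two methods, such as mass photometry (near 100 nM, blind below 30–40 kDa) and native mass spectrometry (roughly 0.2–40 µM, volatile buffer).

2. Align your cultivar's sequence with the crystallised one. A single cysteine can change the assembly, so that structure may not describe your enzyme.

3. Run SDS-PAGE with and without reductant, because disulfide-linked dimers can build larger complexes. If they appear, compare native masses with and without DTT.

4. Repeat the mass measurements at several concentrations and times after dilution. Shifting proportions indicate equilibrium, while a constant mixture suggests covalent or kinetic trapping.

5. Check that the methods agree at comparable concentrations. Record each species with its concentration, buffer, redox state and sequence variant, since each can alter the answer.

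6. If you have only column data, enter "apparent mass 140 kDa, stoichiometry provisional". Calibration alone can be off by about a quarter.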